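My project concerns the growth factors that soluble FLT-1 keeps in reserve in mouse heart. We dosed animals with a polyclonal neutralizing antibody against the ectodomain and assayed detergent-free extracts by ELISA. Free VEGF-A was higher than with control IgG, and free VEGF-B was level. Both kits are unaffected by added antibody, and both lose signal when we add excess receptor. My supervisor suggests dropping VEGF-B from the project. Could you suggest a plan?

Keep VEGF-B until you know that this antibody can take it off FLT-1. Your controls show that the kits see free ligand, but they cannot show that any was freed. Shared binding sites do not guarantee shared release. Direct evidence for unequal release is sparse, so your pair needs its own test.

Coat and block an FLT-1 plate, and let VEGF-A or VEGF-B bind at 2 ng/ml for two hours at room temperature. Forming the complexes first is essential, since preventing binding is a different task. Follow with six hours in the same ligand concentration, with no addition, control IgG, or antibody titrated around cardiac exposure. Wash and develop with biotinylated anti-ligand antibody and streptavidin-HRP, avoiding saturation. Blank-corrected displacement is 1 − (antibody signal / control IgG signal).

If VEGF-B comes off, the heart result suggests a small reserve or rapid clearance. If it stays on, you have excluded neither a reserve nor a function. In that case, knock down soluble FLT-1 through its unique region, which also spares the membrane receptor, and measure again.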